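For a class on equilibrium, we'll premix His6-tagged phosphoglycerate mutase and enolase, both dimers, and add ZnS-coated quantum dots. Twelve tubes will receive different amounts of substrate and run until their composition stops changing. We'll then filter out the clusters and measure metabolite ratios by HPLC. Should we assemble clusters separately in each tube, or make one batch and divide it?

Optical interference from the dots needn't concern you, since they are removed before measurement. The subtler issue is that either option lets both enzymes attach together. With fast, tight attachment, the sequence of additions probably fixes which proteins adjoin. Pathway order, with 10-minute gaps, can give more flux than premixing, and the opposite order less. Fresh dots before each enzyme can add more. The record is inconsistent between labs, so anyone measuring rates should check it.

You, however, are measuring equilibrium ratios. Your clusters may well be slower than the best possible ones, but a catalyst cannot move an equilibrium, and you already wait for the composition to settle. Separate assemblies would only add pipetting. Premix the enzymes, add the dots, and divide one batch among the twelve tubes.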